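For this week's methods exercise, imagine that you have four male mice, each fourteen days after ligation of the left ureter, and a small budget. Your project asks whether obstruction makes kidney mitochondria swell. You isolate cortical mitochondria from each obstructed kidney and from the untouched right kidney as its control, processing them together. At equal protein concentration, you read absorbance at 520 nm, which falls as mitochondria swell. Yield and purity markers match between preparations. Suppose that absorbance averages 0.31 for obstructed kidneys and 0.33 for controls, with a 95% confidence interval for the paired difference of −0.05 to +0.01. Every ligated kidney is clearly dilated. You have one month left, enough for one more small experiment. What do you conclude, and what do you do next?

Your result looks at first like little or no swelling, so consider how it could hide a real effect. Failed surgery is ruled out by the dilated kidneys. Unequal handling or contamination is unlikely, given joint processing and matched purity. Isolation could have discarded the most swollen mitochondria, although matched yields argue against a large selective loss. Four mice is few, and your interval allows absorbance to be about 15% lower with obstruction, which makes adding mice tempting.

But more pairs would only sharpen the difference between left and right, and that answers your question only if the right kidney is normal. It has spent fourteen days doing the work of both. From general renal physiology, such a kidney filters more, reabsorbs more sodium and enlarges, all of which places demands on cortical mitochondria. It also shares circulating hormonal and inflammatory signals with the injured side. Its mitochondria could therefore have swollen too.

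Readings of 0.31 and 0.33 would then mean that both sides had changed. Nothing you have measured separates that from neither side changing, because you have no value from a healthy animal. I cannot tell you that swelling on both sides is the likelier explanation, but it is plausible, and I am confident that repeating the same design would never expose it.

Conclude only that you detected no difference between obstructed and opposite kidneys at fourteen days. Spend the remaining month on a fresh cohort of matched males, randomised to ligation or sham surgery, with four or so in each group. At day fourteen, isolate mitochondria separately from both kidneys and run the same assay, processing the groups together, since absolute absorbance will not compare reliably with your earlier batch.

Make obstructed versus sham your main comparison. If all the kidneys read alike, you have evidence against large swelling in the mitochondria you can isolate. If both kidneys from ligated mice read clearly below the shams, the evidence favours swelling on both sides, which your original control concealed.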